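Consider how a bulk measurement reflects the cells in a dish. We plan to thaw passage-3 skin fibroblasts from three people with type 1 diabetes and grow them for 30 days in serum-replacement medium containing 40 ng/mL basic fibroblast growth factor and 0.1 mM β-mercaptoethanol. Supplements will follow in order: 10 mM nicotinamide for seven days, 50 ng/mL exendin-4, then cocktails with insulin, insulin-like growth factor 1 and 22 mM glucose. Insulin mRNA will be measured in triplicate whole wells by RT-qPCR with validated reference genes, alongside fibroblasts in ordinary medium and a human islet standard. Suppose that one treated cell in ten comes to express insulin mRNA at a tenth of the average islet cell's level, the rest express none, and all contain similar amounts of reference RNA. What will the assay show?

Extracting a whole well pools the RNA of all its cells. Because each cell contributes a similar amount of reference RNA, the normalised insulin signal is the average expression per cell, including the cells that express none.

Set the average islet cell's level at 1. One tenth of the treated cells express at 0.1 and the other nine tenths at zero, so the mean is (0.1 × 0.1) + (0.9 × 0) = 0.01. With near-perfect amplification, this hundredfold difference corresponds to about 6.6 cycles. Insulin mRNA is extremely abundant in islets, so a hundredth of that level is easily measured. The insulin added to the medium is protein and contributes no template.

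One might wonder whether a month of treatment could produce chromosomal abnormalities that underlie the expression. These supplements are ordinary culture additives, and widespread damage that switches on insulin in cells from three separate donors is unlikely. More decisively, we have already specified how many cells express the gene and how strongly, and the assay counts those transcripts the same way whatever caused them. The prediction is unchanged.

What pooling does lose is the distribution. The same signal would come from every cell expressing at 1% of the islet level, or from one cell in a hundred expressing at the full level. In situ hybridisation would distinguish these cases. The untreated fibroblasts should be at or near the detection limit, so the islet standard is a more meaningful comparator than a fold increase over those controls.

The treated wells will show clearly detectable insulin mRNA at about 1% of the islet standard, crossing threshold roughly six to seven cycles later after normalisation, while fibroblasts in ordinary medium show little or none.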